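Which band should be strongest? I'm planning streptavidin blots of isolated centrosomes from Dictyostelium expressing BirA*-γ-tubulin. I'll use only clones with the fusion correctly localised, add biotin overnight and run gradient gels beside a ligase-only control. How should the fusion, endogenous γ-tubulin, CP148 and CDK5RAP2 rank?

Best answer: The usual worry is that the tag misdirects the bait, but your choice of clones covers that. Look instead at how the signal arises: being close counts only if a further reaction succeeds. Assays like that underreport whatever is bad at the further step. In gene editing, guides screened by cutting both DNA strands can fail yet work well in pairs that nick one strand each, possibly because the screen demands an extra cutting domain.

Here the demand is accepting biotin. Ranking by distance would put the fusion first, and you might discard a working clone when it wasn't.

For this protein, poor biotin acceptance appears to outweigh proximity. Expect strong CDK5RAP2 and CP148, a weak fusion and little or no endogenous γ-tubulin. Identify the bands with antibodies on strips of the same blot. Keep γ-tubulin as the bait, because a tagged scaffold can miss it, and read weak self-labelling with strong neighbours as a working ligase on a poor substrate.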